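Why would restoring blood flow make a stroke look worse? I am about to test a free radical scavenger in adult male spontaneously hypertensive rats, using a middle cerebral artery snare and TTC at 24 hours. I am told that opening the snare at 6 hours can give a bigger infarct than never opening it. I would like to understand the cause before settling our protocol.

The likely cause is that blood returns to vessels whose blood-brain barrier is already damaged, so leakage adds edema and extends the injury. That is not established. Swelling that escapes correction, or a lesion that matures sooner, could also increase the 24-hour measurement without increasing eventual loss.

The pattern itself is clearer. Release at 2 to 4 hours roughly equals permanent occlusion, whereas release at 6 hours gives around 50 percent more infarct, with greater swelling. Not every lab gets the same result, so establish it in yours.

Allocate rats at random to 6-hour release or permanent occlusion with a sham procedure, under matching anesthesia and feeding. Verify reflow, then measure infarct and swelling blind at 24 hours after onset. If release gives more damage, examine further animals at 7 days or later before concluding that more brain is lost. If it does not, stop planning around an excess.

Your controls do not depend on settling the mechanism. Include a permanent group, and evaluate the scavenger against vehicle rats reopened at 6 hours.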